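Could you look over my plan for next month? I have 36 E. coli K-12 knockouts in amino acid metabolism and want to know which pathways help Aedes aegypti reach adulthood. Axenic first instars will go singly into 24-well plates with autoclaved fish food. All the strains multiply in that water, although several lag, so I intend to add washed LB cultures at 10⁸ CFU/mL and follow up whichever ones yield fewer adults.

Lower the starting dose to about 10³ CFU/mL. Larvae digest bacteria, and a heavy LB-grown inoculum probably supplies what a knockout cannot make on fish food. A substantial defect can vanish entirely, so that strain would never reach your follow-up.

Pilot wild type at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL beside axenic wells, and take the lowest dose giving reliable development. For 20 mL at 10³, dilute a washed 10⁹ CFU/mL suspension 10,000-fold and include 200 µL. Plate to verify it. Screen all 36 strains on equal rations, keeping 10⁸ as a rescue comparison.

Handle your lagging strains by counting CFU in water over time and in washed larvae, including fourth instars. Poor development with normal counts suggests a metabolic contribution, which you should confirm by complementation. With low counts, retest at intermediate doses.

Record adults, stalled larvae, pupal deaths and timing, and analyze adulthood with a binomial mixed model, treating experiment as random. Evidence for masking comes from one pathway, so let your pilot settle the dose.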